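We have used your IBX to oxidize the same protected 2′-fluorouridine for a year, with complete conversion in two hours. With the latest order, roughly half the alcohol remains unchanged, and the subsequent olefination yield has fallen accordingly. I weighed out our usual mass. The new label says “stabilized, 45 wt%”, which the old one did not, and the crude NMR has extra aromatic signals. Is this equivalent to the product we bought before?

Not weight for weight. The stabilized grade contains only 45% IBX, so your usual mass supplied less than half the oxidant, which explains the remaining alcohol. The balance is normally benzoic and isophthalic acids, accounting for the extra aromatic signals.

- Use 2.2 times your previous mass, checking the lot's certificate of analysis, and add solvent if the slurry is too thick.
- Remove the acids before olefination because they quench the ylide. Cool, filter, dilute with ethyl acetate and wash briefly with cold sodium bicarbonate.
- Back-extract, dry and coevaporate with toluene, since the aldehyde hydrates readily.

Try a small batch first, and reoxidize any half-converted crude you still have. If your aldehyde won't tolerate washing, return to unstabilized IBX, which preserves your existing workup but is sensitive to heat and impact.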